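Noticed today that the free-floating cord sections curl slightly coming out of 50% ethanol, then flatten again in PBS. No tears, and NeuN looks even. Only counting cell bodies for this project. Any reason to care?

No, that's normal. Ethanol draws out some water and shrinks grey and white matter slightly differently, so the sections curl, then relax as they rehydrate in PBS. With no tears and even NeuN staining, it won't affect your cell body counts. Just let them flatten fully before mounting so you don't trap a fold, and carry on.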